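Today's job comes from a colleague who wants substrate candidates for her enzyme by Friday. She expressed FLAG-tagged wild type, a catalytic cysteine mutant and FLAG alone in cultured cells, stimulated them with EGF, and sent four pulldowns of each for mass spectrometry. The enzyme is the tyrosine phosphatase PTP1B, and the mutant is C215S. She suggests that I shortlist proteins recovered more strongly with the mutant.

Is there any reason to distrust that shortlist? I would hesitate with an untested deubiquitylase. There, changing the catalytic cysteine to alanine can make the enzyme lose a substrate, probably because free ubiquitin settles in the active site, and proteins that bind only wild type have to remain candidates.

Her bait is a phosphatase, though. Its active site recognises phosphotyrosine, so that route to a blocked enzyme does not exist. C215S is also an established substrate trap, which binds phosphorylated targets without removing the phosphate. Her suggestion is right, and I will follow it.

I will first remove background by requiring twofold enrichment in the mutant over FLAG alone at a 5% false discovery rate. Next I will divide each protein's intensity by the PTP1B intensity in the same sample, calculate log2(mutant/wild type), and put reproducibly positive proteins first, along with those consistently seen only with the mutant. She can then confirm binding by reciprocal immunoprecipitation and check that active enzyme dephosphorylates the leading candidates.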